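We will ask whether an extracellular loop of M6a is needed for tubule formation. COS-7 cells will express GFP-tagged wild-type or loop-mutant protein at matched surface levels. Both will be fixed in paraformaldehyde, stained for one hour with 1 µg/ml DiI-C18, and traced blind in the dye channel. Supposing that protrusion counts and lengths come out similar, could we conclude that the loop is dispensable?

Review: The groups may differ in the type of protrusion they carry, yet one probe is expected to see every type equally. Where recognition depends on a property that some types lack, those types simply drop out of the record. Influenza primers established on bird viruses can draw a blank on heavily infected pig samples, probably through poor sequence matching.

Your equivalent of the pig virus is the induced tubule, which DiI can fail to fill under these conditions. Wild-type cells with many tubules and mutant cells with none could then look alike, since the dye would show mainly their ordinary protrusions. You might dismiss a loop that is essential. The size of the undercount is unknown, so you cannot simply correct for it.

Please trace the GFP on the proteins themselves, and add a GFP-tagged, non-tubulating surface protein as the baseline. Should you prefer an independent stain, move all constructs to a red tag and use NBD-C6-sphingomyelin, which fills the tubules more completely, verifying it against the tag in the same cells. Fixation could also erase part of the difference. Record tag counts and lengths in each group live and after fixing, and use live measurements if either is reduced.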